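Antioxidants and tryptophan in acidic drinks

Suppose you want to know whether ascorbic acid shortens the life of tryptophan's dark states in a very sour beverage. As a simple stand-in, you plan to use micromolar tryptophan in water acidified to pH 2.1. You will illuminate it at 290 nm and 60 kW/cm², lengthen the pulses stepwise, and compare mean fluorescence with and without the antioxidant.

Acidified water alone is a poor medium for this comparison. Instead of simply dimming as dark states fill, the tryptophan dims briefly and then brightens over pulse widths of 0.5–10 µs, probably because excitation drives proton transfer. This could conceal triplet relaxation and confuse any antioxidant effect. Sub-millimolar buffer does not prevent the brightening, but 40 mM HEPES makes it negligible. Where buffer must stay low, proton exchange has to be included in the fit. Your stand-in has no such restriction, so add 40 mM HEPES to every sample and control, then adjust the pH.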